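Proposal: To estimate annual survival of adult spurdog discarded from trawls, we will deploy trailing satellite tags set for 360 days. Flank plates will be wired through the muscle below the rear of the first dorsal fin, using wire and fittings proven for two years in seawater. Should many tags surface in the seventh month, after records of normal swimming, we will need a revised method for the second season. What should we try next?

Review: Corrosion would be the usual suspect, but hardware proven for two years at sea is unlikely to dissolve in seven months.

The less durable part of the assembly is the animal. Where something hard and narrow bears continuously on something soft, it can pass slowly through and emerge intact. Stronger hardware does nothing to stop that.

In this design the wires bear on a thin layer of dorsal muscle, and in spurdog they do migrate through it, presumably pulled along by the tag. Seventh-month losses would fit. Scored as deaths, they would make discarding look more lethal than it is. Scored correctly, they would still leave you without an annual estimate.

The thing to change is the anchor, and I would change it in the first season. Shift the plates forward until the front holes lie over the base of the first dorsal spine, and pass the front wire through the cartilage there. The second wire goes parallel, through the muscle beneath the fin. Establish the depth on a carcass of the same size, avoiding the hard spine and the vertebral column. This placement can last the year, although experience is limited to a few pregnant females. Classify every early ending separately, and fund tag recovery, since a tag found with harness and plates attached points to pull-through.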